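A test tuned to strong responders can leave weaker ones at background, so that "less" gets recorded as "none". Today's reading had an example. The antibody MEM154 recognises the V variant of a receptor on donor immune cells, yet engineered lines carrying V can stain so faintly that they are assigned the other variant. They probably just display too little receptor. A good donor control therefore cannot vouch for a negative in a dimmer sample.

Now to my own job.

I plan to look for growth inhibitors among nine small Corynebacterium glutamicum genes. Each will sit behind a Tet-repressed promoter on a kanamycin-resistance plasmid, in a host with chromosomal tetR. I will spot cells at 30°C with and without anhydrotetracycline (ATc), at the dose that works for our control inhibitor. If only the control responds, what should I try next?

My control is like the donor cells, since it proves only that an easy case registers. The candidates could be like the dim lines, with the right activity but too little protein to show it, and I would wrongly drop them.

More ATc is the tempting answer. In mycobacteria, though, induction can fall short of unrepressed expression, and inhibitors can stay hidden despite extra inducer or less TetR. I can only suspect this in Corynebacterium, so I will check by removing the repressor altogether.

I will electroporate equal amounts of each plasmid into the parent lacking tetR, alongside empty vector, the control inhibitor and no DNA. The same preparations should give normal yields in the uninduced tetR host. Mycobacterial inhibitors cut colony yields at least a thousandfold, while other inserts can cost about tenfold. I will provisionally count a repeatable hundredfold drop from empty vector as inhibition, and adjust that cutoff to my own scatter.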